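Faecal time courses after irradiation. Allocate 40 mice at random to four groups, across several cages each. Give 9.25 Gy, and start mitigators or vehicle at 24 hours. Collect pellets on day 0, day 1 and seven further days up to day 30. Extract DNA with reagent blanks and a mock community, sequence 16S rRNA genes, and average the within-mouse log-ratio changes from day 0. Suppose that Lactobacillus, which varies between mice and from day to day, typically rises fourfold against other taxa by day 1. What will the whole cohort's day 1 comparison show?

If your day 1 result were wrong despite clean blanks and an accurate mock community, the fault would probably lie before extraction or after sequencing. One candidate is the subtraction of a noisy baseline. A mouse caught on an unusually low Lactobacillus day will tend to rise next time, irradiated or not. But mice caught on a high day will tend to fall, and you are averaging all 40 without selecting on their starting values, so regression to the mean has no preferred direction.

Chance imbalance is also too small. If within-mouse changes have a standard deviation of roughly 1.5 log2 units, the cohort's standard error is about 0.25, somewhat more with cage effects. A fourfold rise is 2 units. Baseline luck could distort a comparison between groups of ten, or among mice picked for low starting values, but it is very unlikely to create or erase the cohort's shift.

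The other step those controls cannot see is collection, since faecal composition follows the feeding cycle. Sampling at different hours could shift every mouse together, but collecting just before irradiation and just before the 24-hour dose matches the clock time and keeps the mitigators out of the comparison.

You should therefore see a clear rise in Lactobacillus, averaging about 2 log2 units, or roughly three- to sixfold allowing for sampling error. Individual mice will scatter and a few may fall, while all four groups should rise similarly. This is an increase relative to other taxa, which need not mean more Lactobacillus cells per gram.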